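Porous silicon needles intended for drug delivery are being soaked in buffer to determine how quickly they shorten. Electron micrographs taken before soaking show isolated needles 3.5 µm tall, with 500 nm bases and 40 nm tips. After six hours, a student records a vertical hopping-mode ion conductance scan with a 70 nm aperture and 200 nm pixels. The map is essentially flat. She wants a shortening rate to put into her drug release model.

**1. Can she report a rate of at least 3.5 µm per six hours?**

She cannot, because needles that had not dissolved at all could also produce a flat map. Their starting wall angle is arctan[(base − tip)/(2H)], where H is height. This gives arctan(460/7000), or 3.8° from vertical. A surface so nearly parallel to the pipette blocks very little current, so the setpoint may not be reached until the substrate is close. The apex, smaller than the aperture and a fifth of a pixel wide, is easily missed. The familiar rule that a probe widens peaks but preserves their height holds only if the feature stops the probe. Finer pixels would leave the walls just as hard to sense.

**2. How should she obtain usable heights?**

She should incline both the pipette and its hopping axis so that the opening faces the walls more directly, for example at θ = 30° above the substrate. Hops must then exceed H/sin θ = 7 µm. Each needle hides a strip H/tan θ long, about 6.1 µm, so she should rotate the sample to view the far side.

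Needles will look like steps until she corrects the slope and rotates the data into substrate coordinates. Taking w back along the pipette and u perpendicular and upward, height is w sin θ + u cos θ, here 0.500w + 0.866u.

**3. What must she check before fitting a rate?**

Missed needles are only sparsely documented, and no threshold angle is known. She should confirm that her aperture, setpoint and pixel size recover an unsoaked array, with spacing and shape matching electron microscopy. She should inspect it afterward, since damage from sideways contact could mimic dissolution. A calibration grid scanned at 30° will reveal the noise at that angle. She can then fit corrected height against soaking time, confirming any apparently empty chip by electron microscopy.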